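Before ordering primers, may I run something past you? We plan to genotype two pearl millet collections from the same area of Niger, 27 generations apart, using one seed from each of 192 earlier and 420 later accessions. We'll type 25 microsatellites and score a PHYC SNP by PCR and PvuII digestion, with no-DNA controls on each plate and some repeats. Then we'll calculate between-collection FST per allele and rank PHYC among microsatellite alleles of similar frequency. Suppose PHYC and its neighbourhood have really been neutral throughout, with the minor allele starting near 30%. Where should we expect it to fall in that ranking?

The ranking compares changes in allele frequency. At a neutral locus, these come from drift, seed exchange and sampling, which act on a SNP and on a microsatellite allele of similar frequency in essentially the same way. With 384 and 840 gene copies and a frequency of 30%, sampling alone gives the difference between collections a standard deviation of about 2.8 percentage points. Drift adds to that for both marker types.

Microsatellites mutate faster, which can depress their FST over long periods. However, even at roughly one mutation per thousand copies per generation, fewer than 3% of copies would change in 27 generations. That would shift a common allele by less than a percentage point, well within sampling noise. Calculating FST per allele and matching frequencies also largely removes the constraint that high diversity places on whole-locus FST.

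The PHYC assay actually reports whether an amplicon was cut, so incomplete digestion can mimic the uncut allele, and no-DNA controls would not reveal it. To create an outlier, it would have to shift one collection by roughly six points or more relative to the other. That requires many miscalls concentrated in one collection, which should show up as discordant repeats, plate differences or distorted genotype proportions. Mixing both collections on each plate and including a known cutting homozygote makes this remote.

A neutral PHYC should therefore behave like any other matched allele. Its expected rank is near the 50th percentile, but its possible ranks are approximately uniform, with about a 5% chance of landing in the top 5%. Its FST will probably be small, and a slightly negative estimate would be unremarkable. Since 25 loci may supply only a few dozen matched alleles, the percentile will be coarse, but the comparison is sound and the primers can be ordered.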